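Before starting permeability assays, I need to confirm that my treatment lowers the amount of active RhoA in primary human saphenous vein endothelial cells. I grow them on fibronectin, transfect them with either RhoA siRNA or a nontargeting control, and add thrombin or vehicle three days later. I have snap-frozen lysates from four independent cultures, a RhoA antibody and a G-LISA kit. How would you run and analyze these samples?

Load equal amounts of total protein into the G-LISA, because active RhoA per unit of protein is the quantity you need. A lysate assay can miss a regulator such as DLC1, which can restrain endothelial Rho at the basal surface while sparing the total. Your siRNA depletes RhoA itself throughout the cell, so the kit suits your question.

Thaw the lysates on ice, equalize their concentrations and work quickly to limit GTP hydrolysis. Run duplicate wells with a buffer blank and the kit's positive control, staying within the linear range. Subtract the blank and average the duplicates.

Compare knockdown with nontargeting control within each culture, separately for vehicle and thrombin. Report the differences with confidence intervals, counting the four cultures as your replicates.

Blot another aliquot for total RhoA and a loading control to verify depletion. Present that result separately, since dividing active by total RhoA could cancel the reduction you intended. If both amounts fall consistently, proceed to the permeability work.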